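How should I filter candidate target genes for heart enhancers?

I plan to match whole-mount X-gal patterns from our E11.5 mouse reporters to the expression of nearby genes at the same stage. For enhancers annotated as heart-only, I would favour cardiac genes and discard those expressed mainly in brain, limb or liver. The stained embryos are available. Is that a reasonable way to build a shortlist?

Rescore the livers, blind to annotation, before discarding liver genes. Some "heart-only" enhancers also act there, so you could lose real targets. The evidence is modest, amounting to expert viewing and unquantified single-embryo images. Enhancers accessible in fetal liver are a reasonable, if untested, starting point.

Then section a few remaining negatives alongside stained nontransgenic and known liver-positive embryos. If reporter-specific blue emerges only in sections, require sections before excluding liver genes. If the readings match, build your shortlist from the rescored whole mounts.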